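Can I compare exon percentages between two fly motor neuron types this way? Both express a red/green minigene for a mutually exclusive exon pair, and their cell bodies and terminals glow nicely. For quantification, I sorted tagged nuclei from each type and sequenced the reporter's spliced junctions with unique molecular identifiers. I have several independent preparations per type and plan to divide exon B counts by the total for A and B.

A hasty reply would apply an imaging caveat to your counts and send you off to build a construct you do not need. That caveat matters when exon choice is inferred from fluorescence in different parts of a neuron. Terminals can favor the dominant exon more than somata do, so imaging calls for matched compartments and a color-swapped calibration.

Your numbers come from nuclear RNA in both cell types. Neither the brightness of the fluorophores nor their distribution along the axon enters the calculation.

Go ahead with percent B = 100 × B/(A + B), using deduplicated counts from equivalent junctions for the two exons. Leave unspliced and ambiguous molecules out, and tally any products containing both exons or neither separately. Calculate a value for each preparation, then compare the types with a model that allows variation between preparations, such as beta-binomial regression. Report the difference with its confidence interval.

Describe the outcome as splicing of the minigene. To extend it to the native gene, count the endogenous junctions too.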